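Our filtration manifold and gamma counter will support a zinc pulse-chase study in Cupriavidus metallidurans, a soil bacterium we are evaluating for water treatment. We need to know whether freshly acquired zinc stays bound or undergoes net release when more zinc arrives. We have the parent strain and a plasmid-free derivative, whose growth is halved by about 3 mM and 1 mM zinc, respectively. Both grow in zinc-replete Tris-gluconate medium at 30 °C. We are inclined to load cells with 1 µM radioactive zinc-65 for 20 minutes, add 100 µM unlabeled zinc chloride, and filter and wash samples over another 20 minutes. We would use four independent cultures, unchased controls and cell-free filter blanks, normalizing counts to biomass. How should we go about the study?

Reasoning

A 1 µM pulse supplies about 6 × 10^14 zinc atoms per milliliter. If a milliliter holds 5 × 10^8 cells and each acquires ten thousand atoms, they take up about one percent, or 8 pmol. At an illustrative 40 Bq per picomole, that gives roughly 300 Bq, enough for a few percent counting error within minutes. Zinc-65 has a half-life of 244 days, so decay is negligible, and filter blanks will account for retained medium.

Toxicity could mimic release by making cells leak. However, 100 µM is one thirtieth of the concentration that halves growth of the parent and one tenth of that for the derivative. Twenty minutes is also a small fraction of a generation, so neither damage nor growth should shift the counts much.

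Tracer remains in the medium during the chase, but its specific activity falls about a hundredfold. Saturated importers would then admit very little label, while low-affinity routes could keep admitting some. This could conceal simultaneous efflux, but it cannot create a false decline, and the question concerns net release. A fall below the count at 20 minutes would demonstrate that directly, with unchased cultures showing what would otherwise have happened. If cultures vary by 15 percent, four replicates give a standard error near 8 percent, enough to see a loss of a third or more.

Surface binding is harder to dismiss. A cell carries around a million lipopolysaccharide molecules, so zinc on just one percent of them would equal the assumed uptake. Unlabeled zinc could displace that pool quickly, resembling export, and cell-free blanks would not reveal it. A brief chelating wash removes most such zinc while largely sparing the internal pool.

The design is very likely to answer the question and can proceed with the stated doses, timing and controls, provided every filter receives the same brief, cold wash containing EDTA. A subsequent fall in counts can then be read as net release of freshly acquired zinc.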